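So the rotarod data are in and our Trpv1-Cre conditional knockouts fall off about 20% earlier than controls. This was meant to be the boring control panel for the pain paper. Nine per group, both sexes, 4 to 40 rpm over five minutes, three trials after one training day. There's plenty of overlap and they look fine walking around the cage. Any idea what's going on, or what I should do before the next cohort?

My best bet is ordinary variation, perhaps helped by weight or sex. A 20% gap with nine per group is well within what rotarod noise can produce, though normal cage walking doesn't exclude a mild deficit. I'd check these in order:

1. Plot each mouse's mean latency against weight, marking sex, litter and lane, and get a confidence interval for the genotype difference. Heavier mice fall sooner, so adjust for weight, and check that passive rotations were scored consistently.
2. Look at individual trials. A closing gap suggests slower learning or too little training, while a widening one suggests fatigue.
3. Check your controls. If they aren't littermates, background could explain it, and Cre-only mice will test the driver itself.
4. Consider real deletion outside nociceptors. Trpv1-Cre recombines broadly in developing sensory neurons, including some back muscle proprioceptors, and at some other sites. Genotype ear tissue for unexpected germline deletion, and if the deficit repeats, check a reporter cross against parvalbumin in DRGs and in cord and brain. Include thoracic DRGs, since back proprioceptors are scarce at lumbar levels, and check whether they express your gene. Any effect on balance is uncertain.

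Meanwhile, run these mice on grip strength and a narrow beam, which help separate weakness from poor coordination. For the next cohort, use about 15 littermates per group, balanced for sex, with three training days and blinded testing before any pain assays. Report both cohorts. If the gap holds, add a pain readout less dependent on movement, such as grimace scoring.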